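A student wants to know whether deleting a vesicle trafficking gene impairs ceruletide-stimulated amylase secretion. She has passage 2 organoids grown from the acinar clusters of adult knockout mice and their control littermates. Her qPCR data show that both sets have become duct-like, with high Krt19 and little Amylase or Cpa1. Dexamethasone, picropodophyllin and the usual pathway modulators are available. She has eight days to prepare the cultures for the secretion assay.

Question 1. The usual plan keeps dexamethasone until harvest and adds picropodophyllin late, but this blunts enzyme expression. Why does that happen, and why does it matter here?

Answer. Both compounds are early triggers that become obstacles to maturation, for reasons still unknown. After day 4, the steroid lowers Amylase and Cpa1 mRNA, while picropodophyllin lowers at least Amylase. If even the controls make little enzyme, a secretion defect in the knockout could go undetected.

Question 2. How should she prepare the organoids?

Answer. She should confine both drugs to the first four days. Her base is EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. It also contains 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. On days 0 and 2, she feeds this with 10 µM dexamethasone plus 0.2 µM picropodophyllin. On days 4 and 6, she exchanges the entire volume for base alone. The cultures are ready for testing on day 8.

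Question 3. What must she establish before interpreting secretion?

Answer. She must show that each genotype has regained enzyme expression. She samples on days 0, 4 and 8 from wells given base only, four days of drugs or eight days of drugs. Induction of Fkbp5, Tsc22d3 and Sgk1 on day 4 confirms steroid activity. Amylase and Cpa1 identify the better schedule, whereas Krt19 and Mki67 fall with either treatment and cannot demonstrate maturity. Control organoids should also compact into grape-like clusters.

She then measures release with and without ceruletide as a fraction of total amylase, so that low enzyme content is not mistaken for faulty trafficking. Recovery is incomplete and the timing evidence is limited, so she should match passages and use several mice per genotype.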